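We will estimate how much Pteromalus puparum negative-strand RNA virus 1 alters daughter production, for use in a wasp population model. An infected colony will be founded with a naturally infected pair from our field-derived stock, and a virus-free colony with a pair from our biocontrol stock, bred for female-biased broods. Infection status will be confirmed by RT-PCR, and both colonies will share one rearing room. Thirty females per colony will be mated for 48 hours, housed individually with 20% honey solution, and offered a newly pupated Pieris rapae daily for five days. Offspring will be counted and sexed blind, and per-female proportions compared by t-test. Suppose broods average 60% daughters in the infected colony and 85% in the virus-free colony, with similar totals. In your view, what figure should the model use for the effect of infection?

The tempting figure is a drop of 25 percentage points, but infection is completely confounded with ancestry. The virus-free colony comes from stock bred for female-biased broods, so it would be expected to produce more daughters even if the virus did nothing. That selection could plausibly explain the entire gap. Thirty females per colony still represent only one founding pair each, and blind scoring and shared housing cannot separate genes from infection.

Compare infected and uninfected wasps on one genetic background, using several independent lines made by experimental infection or repeated backcrossing. Until then, the model should take no figure for the effect of infection from this comparison.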